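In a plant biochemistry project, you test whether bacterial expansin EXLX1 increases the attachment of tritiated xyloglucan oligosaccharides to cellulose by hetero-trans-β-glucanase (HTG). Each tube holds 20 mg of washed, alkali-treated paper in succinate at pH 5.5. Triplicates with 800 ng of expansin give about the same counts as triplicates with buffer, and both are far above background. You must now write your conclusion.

**Question 1. Can you conclude that the expansin does nothing?**

No, you cannot. Although pH 5.5 is best for HTG itself, stimulation by expansin is insignificant there. High counts show only that the enzyme works. Expect the strongest stimulation at pH 4.5 and a moderate effect at pH 6–6.8.

**Question 2. How should you set the conditions for a repeat?**

Run triplicates with and without fresh expansin at pH 4.5, 5.5, 6 and 6.8, checking each pH in a scaled-up mock mixture. Subtract inactive-HTG blanks, then divide counts with expansin by counts without it. Select the largest reproducible ratio, provided that counts remain well above background. Measure this yourself, because the pattern has little independent support and no known cause.

**Question 3. If an increase appears, could any protein have caused it?**

That is possible unless both sets contain bovine serum albumin, which appears to stop HTG becoming immobilised on cellulose. Include 0.33 mg/ml in all tubes, then repeat with much more. Genuine stimulation persists even with albumin in roughly thousandfold excess over expansin.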